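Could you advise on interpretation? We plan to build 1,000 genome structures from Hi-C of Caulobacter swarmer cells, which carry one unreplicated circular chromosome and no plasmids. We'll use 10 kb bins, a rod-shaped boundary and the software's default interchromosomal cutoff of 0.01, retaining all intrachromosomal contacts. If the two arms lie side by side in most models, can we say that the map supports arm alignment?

That default catches the eye, because a pass mark can erase real effects that fall short of it. Demanding 50% inhibition, for instance, scores an antibody as inactive against viruses that it reproducibly but only partly blocks. In diploid human models of 1,000 structures at 200 kb, the casualties are rare contacts that together position chromosomes. Even 0.008 distorts radial profiles there, and about 0.002 is needed.

For that to happen, though, there must be contacts between different chromosomes to discard. Your cells have just one DNA molecule. Every contact between its arms is intrachromosomal, and you are keeping all of those.

So yes, that outcome would support arm alignment. Leave the default where it is, build the population, and report the distances between the arms as planned.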